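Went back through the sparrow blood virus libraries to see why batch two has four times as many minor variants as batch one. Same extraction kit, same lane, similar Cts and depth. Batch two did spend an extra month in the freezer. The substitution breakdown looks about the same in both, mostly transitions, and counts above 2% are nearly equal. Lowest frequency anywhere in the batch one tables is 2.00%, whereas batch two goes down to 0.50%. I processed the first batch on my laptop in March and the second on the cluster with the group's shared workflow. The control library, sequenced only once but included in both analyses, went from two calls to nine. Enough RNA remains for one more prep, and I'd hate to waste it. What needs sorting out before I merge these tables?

The two analyses almost certainly used different minimum allele frequencies, 2% on the laptop and 0.5% on the cluster. The control went from two calls to nine on identical reads, which has to be computational, and the batches agree above 2%. Nothing here points to the extra freezer month, so save the RNA.

To confirm, compare the March settings with the cluster configuration, using logs or VCF headers. Then filter the control's cluster calls at 2%. You should get the original two variants. If you don't, compare caller versions, reference, primer trimming, quality filters and duplicate handling.

Before merging, rerun both batches from FASTQ through one workflow version and save its configuration with the results. Filtering both tables at 2% is fine for a quick look, but missing calls below that in batch one can't be treated as zeros.

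I'd use 2% for the main analysis unless controls or replicates support going lower. Check whether the control's seven extra calls are expected variants, and whether your Cts imply enough template: 0.5% of 1,000 viral genomes is only five copies, whatever the read depth. The last prep is worth spending only if an important conclusion depends on confirming a low-frequency variant with an independent reverse transcription.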